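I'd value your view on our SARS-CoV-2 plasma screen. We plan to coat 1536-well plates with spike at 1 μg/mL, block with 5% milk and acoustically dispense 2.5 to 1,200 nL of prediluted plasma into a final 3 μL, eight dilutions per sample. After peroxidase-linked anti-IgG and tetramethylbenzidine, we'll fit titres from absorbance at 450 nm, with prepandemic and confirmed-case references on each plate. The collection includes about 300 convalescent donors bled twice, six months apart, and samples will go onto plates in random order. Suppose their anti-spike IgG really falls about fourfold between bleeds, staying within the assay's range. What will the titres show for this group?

Let's follow a sample through the well. The plastic holds spike but could also hold stray IgG, which milk blocks. Milk brings a little bovine immunoglobulin, but any background is shared across wells and shows in our prepandemic references. Prediluted plasma makes up as much as 40% of the volume, so its diluent could weaken blocking at the top point, though equally for both bleeds. Plasma anticoagulant is diluted and washed away before peroxidase arrives, and acid-stopped tetramethylbenzidine reads properly at 450 nm.

Next we have the small volumes. Droplet error at 2.5 nL, evaporation and uneven washing could shift titres between wells or plates. Eight dilutions soften individual errors, references expose plate shifts, and random placement stops either from tracking the bleed. To hide the decline, we would need a fourfold bias favouring later samples. Even twofold random error per measurement would leave only roughly 6% standard error on the mean ratio across 300 pairs.

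So we should see titres fall about fourfold, meaning two doubling dilutions or 0.6 log10, with second-bleed geometric mean titres near a quarter of the first. Individual ratios will scatter, but the group decline should be clear with the assay as planned.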